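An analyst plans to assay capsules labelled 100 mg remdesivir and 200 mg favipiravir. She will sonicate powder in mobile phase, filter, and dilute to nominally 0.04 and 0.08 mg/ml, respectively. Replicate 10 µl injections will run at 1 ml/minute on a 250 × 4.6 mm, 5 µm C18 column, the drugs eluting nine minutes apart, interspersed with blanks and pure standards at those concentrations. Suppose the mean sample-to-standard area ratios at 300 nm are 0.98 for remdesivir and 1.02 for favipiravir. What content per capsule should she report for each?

Let's follow the drugs from capsule to detector. We take a representative portion of powder, scaled to the average fill weight, and sonicate it. Either drug could remain undissolved, particularly remdesivir, which is poorly soluble in water. However, a mobile phase that elutes it from C18 should contain enough organic solvent for these modest concentrations. Filtering then removes insoluble excipients and might retain a little drug, while remdesivir could hydrolyse with prolonged heat or extreme pH. Brief, ordinary preparation should cost little, and ratios within 2% of nominal give no hint of substantial loss.

Next we dilute and inject, putting about 0.4 µg of remdesivir and 0.8 µg of favipiravir on the column. These are comfortable loads. Could column length or particle size change the result? They affect retention, width and resolution, but samples and standards pass through the same column, so those effects cancel in the area ratio. We would need overlapping peaks or selective loss from the samples to bias it. The drugs are nine minutes apart, the blanks check carryover, and common capsule excipients absorb little at 300 nm.

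At the detector, the two drugs absorb differently, but each is compared with its own standard at the matching concentration. Each ratio therefore gives the fraction of label claim directly.

We multiply 100 mg by 0.98 and 200 mg by 1.02. She should report 98 mg of remdesivir and 204 mg of favipiravir per capsule, or 98% and 102% of label claim.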